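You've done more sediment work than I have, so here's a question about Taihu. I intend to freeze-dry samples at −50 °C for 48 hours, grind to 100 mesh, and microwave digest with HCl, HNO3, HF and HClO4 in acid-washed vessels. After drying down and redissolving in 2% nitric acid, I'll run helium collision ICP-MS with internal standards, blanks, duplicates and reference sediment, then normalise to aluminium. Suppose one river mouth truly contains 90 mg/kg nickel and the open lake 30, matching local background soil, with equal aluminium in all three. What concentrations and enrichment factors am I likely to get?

An enrichment factor divides the sample's Ni/Al ratio by the background ratio, so shared proportional errors cancel, whereas additive errors and unequal recoveries do not.

The main additive risks are nickel blanks and calcium oxide interference at mass 60. At an illustrative thousandfold dilution, the digests contain 30 and 90 µg/L nickel. Reducing their ratio from 3 to 2.5 would require a spurious 10 µg/L in each, while helium collision and blank correction should leave well under roughly 1 µg/L.

Unequal recovery matters most for aluminium, which can remain in insoluble fluorides. A 20% loss would inflate enrichment by 25% against a tabulated background. However, fuming with perchloric acid drives off fluoride, and the reference sediment would reveal such a loss. Nickel is not volatile under these conditions, and HF releases it from silicates, so recoveries of roughly 90 to 105% are reasonable at both sites.

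The likely results are therefore about 80 to 95 mg/kg at the river mouth and 27 to 32 mg/kg in the open lake. Enrichment factors should be close to 3 and 1, respectively, each within roughly 10 to 15%.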